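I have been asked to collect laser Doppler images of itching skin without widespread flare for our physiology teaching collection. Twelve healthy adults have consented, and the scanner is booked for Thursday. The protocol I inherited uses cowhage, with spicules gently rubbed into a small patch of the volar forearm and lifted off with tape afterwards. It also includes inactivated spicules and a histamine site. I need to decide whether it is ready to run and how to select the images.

A hasty rejection of cowhage would cost me a stimulus that suits this job. The trouble I remember arises when its extract is injected. That produces a flare roughly ten times larger, probably because the liquid reaches deeper mechano-insensitive C-fibres. If I had to inject, I would choose β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL. But this protocol uses spicules, which act superficially and usually cause itch with only a small local response. I will keep it as written.

First, I will mark separate forearm sites for cowhage, inactivated spicules and histamine, leaving at least 10 minutes between applications. The inactivated spicules will show what rubbing and pricking do alone, while histamine will show what a real flare looks like on our scanner.

Next, I will scan a field of about 4.5 × 4.8 cm from 30 cm, once at baseline and again 1.5 and 3.5 minutes after application. Each volunteer will rate itch and pain separately from 0 to 10, every 10 seconds for 6 minutes. Most of the sensation should have faded by then.

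For each scan after application, I will count the pixels exceeding baseline noise and multiply by the area of one pixel. The larger of the two areas will represent that site. My starting threshold for widespread flare will be about 1 cm², checked against both controls. Spicule responses can sit slightly above that figure, so I will look at whether a borderline patch stays local or spreads outward.

Finally, I will run the usual pilot before labelling anything, since the threshold rests on limited evidence and people differ. I will review any trial with spreading flare or peak itch below 1. The images with clear itch and only local change can go into the collection, and Thursday's session can go ahead with cowhage.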